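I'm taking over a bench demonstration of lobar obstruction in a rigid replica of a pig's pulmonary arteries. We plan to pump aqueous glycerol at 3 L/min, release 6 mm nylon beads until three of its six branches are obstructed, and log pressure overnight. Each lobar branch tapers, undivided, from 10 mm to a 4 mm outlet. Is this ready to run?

Using beads to block large vessels gives me pause, because loose particles ride downstream as far as their size allows. In living pigs, microspheres end up in the periphery and leave the big arteries open. There, long silk strands alone, cut to 15 cm, give persistent proximal plugs, probably by tangling.

For beads to escape like that, though, there must be a route wide enough to take them onward. This replica has none. A 6 mm bead can't pass a 4 mm outlet, so it must seat within the lobar branch, and nylon won't dissolve there overnight. I'll run the demonstration with the beads as specified.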